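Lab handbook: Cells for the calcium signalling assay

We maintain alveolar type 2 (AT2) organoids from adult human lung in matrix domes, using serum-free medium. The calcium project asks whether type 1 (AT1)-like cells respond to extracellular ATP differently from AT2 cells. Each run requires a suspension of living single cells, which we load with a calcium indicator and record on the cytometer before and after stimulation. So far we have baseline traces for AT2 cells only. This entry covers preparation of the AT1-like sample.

The customary way to make AT1-like cells is to remove Wnt activators and growth factors and add a LATS inhibitor, which activates YAP. Markers rise strongly, but adult organoids can become compact, vacuolated and hard to separate without damage. A calcium trace from those cells may simply report injury. AGER induction does not require the withdrawal, so we omit it.

1. Grow the organoids for about ten days to build up material.
2. **Add the LATS inhibitor to complete expansion medium.** Leave in CHIR99021, the growth factors and the usual inhibitors, so that growth continues as AGER appears. Begin with 10 µM TRULI, a dose borrowed from other protocols.
3. Treat for seven days, feeding every two to three days. Darkening, greater density and some attachment to the plastic are expected.
4. Disrupt the domes in about 1 mL of TrypLE per well of a six-well plate and hold at 37°C.
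5. Pipette and look every four minutes, stopping once most cells are single. Allow up to thirty minutes, because treated organoids can take far longer than the normal two to four.
6. Add 10 mL of cold wash medium to quench, then spin at 400 × g for five minutes. Repeat the wash if matrix persists.
7. Stain for AGER and viability, because AT2 cells remain in the mixture. Rewarm before recording.
8. On spare domes, select the dose and digestion time giving the most live AGER-positive singlets per dome. Also stain intact organoids for AGER and SFTPC, to reveal whether digestion removes fragile cells or their epitopes.

Report the cells as AT1-like and largely transitional. Their better health is judged from appearance, growth and handling, with no quantified viability gain, so validate the AGER gate and calcium response here. Pilot any medium containing EGF, since the method was established with heregulin-1.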